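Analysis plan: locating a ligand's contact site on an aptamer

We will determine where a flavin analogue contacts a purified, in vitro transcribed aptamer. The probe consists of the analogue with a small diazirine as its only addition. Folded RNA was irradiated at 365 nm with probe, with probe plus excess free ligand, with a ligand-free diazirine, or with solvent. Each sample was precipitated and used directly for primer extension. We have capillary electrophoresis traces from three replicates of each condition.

The probe carried no affinity tag when it was irradiated. That matters because desthiobiotin built into a photoprobe, or the linker holding it, can apparently make weak RNA contacts that light renders permanent. In a pulldown from total RNA, the extra capture can conceal a target despite successful competition, and the answer is to crosslink an alkyne probe and tag it afterwards. Our samples contain neither the tag nor its linker and undergo no capture. We will therefore use the existing probe and analyze the traces conventionally.

1. We will align each trace to a sequencing ladder and integrate the peaks.
2. We will divide each stop signal by the total signal in its trace, then subtract the corresponding value for irradiated solvent.
3. We will retain stops that exceed the ligand-free diazirine signal in all replicates and weaken with free ligand.
4. We will map these onto the aptamer, allowing for reverse transcriptase typically stopping one nucleotide before an adduct.

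Retained positions will be reported as lying near the bound probe.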